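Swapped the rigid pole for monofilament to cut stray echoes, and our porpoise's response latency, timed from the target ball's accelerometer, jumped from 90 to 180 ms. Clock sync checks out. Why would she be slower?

She probably isn't slower. A slack line first tightens and rotates the ball, triggering the accelerometer while barely changing the echo. That can start your clock early enough to explain all 90 ms.

Retime both sets from echograms of her tag audio, taking zero at the apex of the V where target range starts rising. Check that the echo barely changes beforehand. The apex can understate latency, so if turns are rounded, also time from the first slope change. Keep the accelerometer for pull strength.

Without echoes, film both rigs underwater at 240 fps and compare the time from accelerometer onset to, say, 1 cm of travel, then retime from that displacement.

To sharpen the onset, pull briskly on a short, thin Dyneema line, pretensioned against elastic. If the gap persists, match the pole's speed, distance and direction, then move the pole with the ball detached and stationary. A response would suggest that its echo or noise was cueing her early, making 90 ms the suspect figure.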